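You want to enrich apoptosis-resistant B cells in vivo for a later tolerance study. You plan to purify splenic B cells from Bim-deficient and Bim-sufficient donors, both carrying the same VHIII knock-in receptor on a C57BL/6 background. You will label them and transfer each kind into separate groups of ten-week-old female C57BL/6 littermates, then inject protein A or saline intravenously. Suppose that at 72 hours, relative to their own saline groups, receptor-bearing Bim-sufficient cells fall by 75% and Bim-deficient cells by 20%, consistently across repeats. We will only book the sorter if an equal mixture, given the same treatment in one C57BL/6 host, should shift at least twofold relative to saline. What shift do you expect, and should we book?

Put the two results on the same footing first. Protein A leaves 25% of the Bim-sufficient cells and 80% of the Bim-deficient cells, each relative to saline. If they behave likewise together, their ratio shifts by 0.80 divided by 0.25, or 3.2-fold. Any ordinary survival advantage from losing Bim is already included in the saline comparison.

Does a missing receptor-bearing cell mean a dead cell, though? Protein A binds the receptor and could block its staining or draw it inside, making living cells vanish from the gate. But both populations carry the same receptor, so masking should affect them similarly and cancel from the ratio. It explains the large difference poorly, whereas losing a protein that promotes apoptosis explains it readily.

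Division could dilute the label, but three days is unlikely to erase a bright one. Cells could also leave the sampled tissue, yet there is little reason to expect migration to depend so strongly on Bim. Rejection is an equally weak explanation over this interval, given the shared background and saline controls.

Then ask what changes when the cells share a host. Host immunoglobulin and B cells will absorb some protein A, but they did so in the separate transfers too. Donor cells should be a small minority, so they are unlikely to alter each other's exposure or supply of survival factors much. Bim acts within the cell, and its absence should not protect a neighbour.

There is also room for error. To bring the shift down to twofold, Bim-sufficient recovery would have to rise from 25% to 40%, or Bim-deficient recovery fall from 80% to 50%. Nothing described suggests a change that large.

I expect about a 3.2-fold shift towards Bim-deficient cells, which means roughly 76% of recovered receptor-bearing donor cells if the saline mixture stays equal. Book the sorter, giving the two populations distinguishable labels and keeping the total cell number as before. The exact figure is a forecast, but I am fairly confident it will clear twofold.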